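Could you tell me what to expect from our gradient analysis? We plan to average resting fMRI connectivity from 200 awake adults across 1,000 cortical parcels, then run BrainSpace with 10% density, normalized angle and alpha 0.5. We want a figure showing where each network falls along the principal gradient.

You will be discarding nine tenths of each row, so it is fair to ask whether your answer lies in what goes. Heavy pruning can matter when few entries survive and the result depends on a modest difference between conditions. With about 80 regions, only eight connections each remain, and these settings can miss the shrinking of gradient range under anaesthesia, probably because contrast is lost. That kind of comparison calls for planned runs with cosine and with 50–90% density.

Your parcels, however, keep 100 connections each, and you want their ordering in a single state. Mapping that ordering in finely divided, group-averaged human cortex is the well-established use of these settings.

Run the analysis as planned. Expect visual and somatomotor cortex towards one end and the default mode network at the other. The sign is arbitrary, so either may come out positive.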